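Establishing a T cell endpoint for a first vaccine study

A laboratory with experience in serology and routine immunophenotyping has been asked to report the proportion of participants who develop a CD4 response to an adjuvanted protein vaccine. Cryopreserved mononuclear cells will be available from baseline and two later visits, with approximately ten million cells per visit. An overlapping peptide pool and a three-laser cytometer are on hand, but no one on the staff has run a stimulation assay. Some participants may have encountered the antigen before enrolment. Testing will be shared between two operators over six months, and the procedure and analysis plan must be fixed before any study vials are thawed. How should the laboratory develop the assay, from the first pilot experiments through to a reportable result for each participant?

Intracellular cytokine staining is the best starting point because it is well established for protein vaccines and standardises well. Rest thawed cells overnight, then stimulate one million per well for six hours with peptides (1 to 2 µg/mL each), anti-CD28/CD49d and brefeldin A. Run duplicate peptide and matched DMSO wells, plus an SEB control. Stain for viability, CD3, CD4 and CD8, and intracellularly for CD154, interferon gamma, IL-2 and TNF.

Learn on non-study cells using CMV peptides, titrate the reagents, then move to the vaccine pool with exposed donors if available. If responses are too faint, compare an overnight OX40/CD137 assay.

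Next, have both operators test negative, low and high samples on three days, aiming for a CV below about 30% in positives. Set the positivity threshold using 20 to 30 presumed unexposed donors. Check each marker in these donors, since background can make CD154 alone overcount responders, though this varies between laboratories and may not apply at six hours.

Lock the procedure, reagent lots, gates, repeat rules and acceptance criteria, such as 80% viability and 50,000 CD4 events. Define positivity as CD4 cells expressing at least two markers, exceeding both the threshold after subtraction and three times background, with counts significantly above DMSO (one-sided Fisher's exact test, false discovery rate at most 0.01). A vaccine responder either converts from negative or, if positive at baseline, rises beyond assay variability, typically at least twofold. Prespecify the primary visit.

Run each participant's visits together, blinded, with a reference donor on every plate. Report net frequencies and responder, non-responder or unevaluable status, then the overall proportion with its confidence interval.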